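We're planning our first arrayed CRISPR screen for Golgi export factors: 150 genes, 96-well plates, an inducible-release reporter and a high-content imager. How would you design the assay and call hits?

I would run a fixed-endpoint assay measuring surface and Golgi-retained cargo in each cell.

1. Make a clonal Cas9 line with a moderately expressed RUSH reporter carrying extracellular GFP. Use low-biotin medium, or add avidin, to prevent leakage.
2. Pilot a release with 40 µM biotin, sampling from 0 to 120 minutes. Choose a time when surface signal is 50 to 70% of maximum, often 45 to 60 minutes, plus an early point near 20 minutes to check Golgi arrival.
3. Reverse-transfect three pooled synthetic guides per gene at 10 to 30 nM total, and assay after 4 to 5 days at about 70% confluence. Aim for over 80% editing on test genes. Use siRNA for essential genes whose knockouts die.
4. Fill outer wells with buffer. Give each plate eight non-targeting or safe-harbour wells, two PLK1 wells to report editing through cell death, and no-biotin and brefeldin A controls. Add a 20 °C plate to the pilot as a true Golgi-exit block. Four plates cover the library, and I would run three independent replicates with shuffled layouts.
5. Fix, stain with anti-GFP before permeabilizing, then stain GM130 and nuclei. Image at least 500 cells per well at 20× or 40×, staggering biotin and fixation equally.
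6. Calculate surface/total and Golgi/total GFP per cell, then take well medians. Look for a Z′ near 0.5 before screening.
7. Normalize to each plate's negative controls, since a focused library may contain many hits. Call genes beyond three robust standard deviations in at least two replicates, requiring both lower surface signal and greater Golgi retention. Treat wells, not cells, as replicates, and flag cell loss, ER retention and Golgi fragmentation separately.
8. Confirm hits with individual guides, guide-resistant rescue, a full time course and a second cargo.

Inspect single-cell distributions too, because incomplete editing can hide a strongly blocked subpopulation behind a normal median.

Sorting factors such as AP-1 can also score as normal, because microtubule-dependent tubules still carry cargo out, apparently unsorted. This may not hold for other factors or beyond HeLa cells, but retest strong candidates that score negative in 10 µM nocodazole, from four hours before release onward. Mask all the scattered stacks and normalize to nocodazole-treated controls, checking that these still export. A defect seen only here shows a role in microtubule-independent export.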